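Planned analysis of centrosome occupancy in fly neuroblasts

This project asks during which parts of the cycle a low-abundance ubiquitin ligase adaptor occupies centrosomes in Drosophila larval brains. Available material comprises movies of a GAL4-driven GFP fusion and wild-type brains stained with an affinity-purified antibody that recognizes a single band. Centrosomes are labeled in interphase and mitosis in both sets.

Timing will come from new movies of an endogenous mNeonGreen knock-in. The existing datasets cannot validate each other, because excess fusion and antibody binding to a permanent component could each imitate continuous residence. Cross-reaction is unproven and will be tested in depleted brains.

After confirming normal development and division, we will film neuroblasts with red tubulin and score arrival and departure relative to mitotic entry and anaphase. Dim signal will prompt a tandem tag, with expression kept native. Stages without signal will be reported as having no detectable adaptor.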